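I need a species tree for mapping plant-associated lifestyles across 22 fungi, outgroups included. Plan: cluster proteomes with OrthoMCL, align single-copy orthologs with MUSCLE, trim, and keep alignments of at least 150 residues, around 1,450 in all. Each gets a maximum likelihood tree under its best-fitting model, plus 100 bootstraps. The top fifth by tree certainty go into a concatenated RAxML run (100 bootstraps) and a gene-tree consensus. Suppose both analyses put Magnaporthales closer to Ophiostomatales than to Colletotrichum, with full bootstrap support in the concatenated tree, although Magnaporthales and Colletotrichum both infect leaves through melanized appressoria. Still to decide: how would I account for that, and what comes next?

Let's first ask whether keeping the top fifth could have manufactured this branch. Tree certainty favors decisive genes without specifying which grouping they should support, and we still have about 290. To mislead us, those genes would need a shared bias, such as composition or long-branch attraction, strong enough to overturn the real signal. That is possible, but nothing here points to it, and Magnaporthales with Ophiostomatales fits their accepted placement in Sordariomycetidae, with Colletotrichum in Hypocreomycetidae.

We should also remember that full bootstrap support comes easily with long concatenations. The agreeing consensus, although built from the same genes, tells us that a few dominant loci are unlikely to be responsible.

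Do the appressoria argue against the tree? They are one trait under strong selection, built from melanin synthesis and signaling pathways that are widespread in fungi, so they carry little weight against hundreds of genes.

So we accept the tree and explain the resemblance by convergence on shared ancestral machinery, or by an older capacity lost in other lineages. Next we map lifestyles and appressoria separately and compare gains with losses, recognizing that 22 taxa may not distinguish them. Then we examine infection-related gene families for parallel expansion, shared retention or horizontal transfer, using this tree as the reference.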